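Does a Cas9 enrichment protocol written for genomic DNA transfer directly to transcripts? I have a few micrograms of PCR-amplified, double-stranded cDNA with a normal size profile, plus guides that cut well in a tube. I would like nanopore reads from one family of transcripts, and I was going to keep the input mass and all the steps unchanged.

The same mass of much shorter molecules means many more ends. Their amount in picomoles is about 3 × micrograms ÷ mean kilobases, so 1.5 kb cDNA brings twenty times as many as 30 kb DNA. Your protocol removes their phosphates but leaves their 3′ hydroxyls, which seem to ligate to one adapter strand. Expect those adapters to occupy most pores without producing reads.

Make the ends unreactive before anything else. Combine 2 µg of cDNA, 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of transferase buffer. Hold at 37 °C for two hours, then 75 °C for 20 minutes, and purify on beads.

Dephosphorylate and cut normally. Because Cas9 clings to one side of its cut, add thermolabile protease (typically 56 °C for 10 minutes, then 70 °C for 15) before tailing and ligation. That alone roughly quadruples output.

Newer chemistries than R9.4.1 are untested, and rare targets may yield poorly. Watch the first 30 minutes, when hardly any pores should show adapter.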